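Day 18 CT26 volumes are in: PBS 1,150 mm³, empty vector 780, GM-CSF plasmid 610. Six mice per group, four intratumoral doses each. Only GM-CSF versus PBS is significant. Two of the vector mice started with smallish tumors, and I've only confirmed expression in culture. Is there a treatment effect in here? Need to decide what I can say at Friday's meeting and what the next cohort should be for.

There may be an effect of the treatment as a whole, but you haven't shown that GM-CSF contributes. That rests on GM-CSF versus empty vector, and the vector accounts for 370 of the 540 mm³ difference from PBS. Bacterial contaminants or innate sensing of plasmid DNA could explain that, and the two small starters may exaggerate it. Even endotoxin-free kit preps can carry immunostimulants that endotoxin assays miss.

Before Friday, plot each mouse's growth curve and compare log day 18 volumes with starting volume as a covariate, keeping all the mice in. If the vector group moves toward PBS after adjustment, baseline imbalance was part of the story.

At the meeting, I'd say: "GM-CSF plasmid tumors were 47% smaller than PBS controls, but not significantly different from empty vector. Expression in vivo is still unconfirmed."

The next cohort should test whether GM-CSF adds anything beyond the backbone. As a precaution, clean both plasmids with three Triton X-114 extractions and reprecipitate. Then give three or four tumors per plasmid a single dose and run a GM-CSF ELISA on lysates at 24 to 48 hours. If levels don't exceed vector, improve delivery, for example with electroporation. If they do, repeat all three arms, randomized by tumor volume and measured blind. If the vector gap survived adjustment, add an unextracted vector arm from the same batch, since a delay that disappears with extraction implicates contamination. Power the cohort for GM-CSF versus vector using your observed variance, since a 22% difference could take dozens per group. If so, improve expression first or make dendritic cell recruitment your primary readout.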